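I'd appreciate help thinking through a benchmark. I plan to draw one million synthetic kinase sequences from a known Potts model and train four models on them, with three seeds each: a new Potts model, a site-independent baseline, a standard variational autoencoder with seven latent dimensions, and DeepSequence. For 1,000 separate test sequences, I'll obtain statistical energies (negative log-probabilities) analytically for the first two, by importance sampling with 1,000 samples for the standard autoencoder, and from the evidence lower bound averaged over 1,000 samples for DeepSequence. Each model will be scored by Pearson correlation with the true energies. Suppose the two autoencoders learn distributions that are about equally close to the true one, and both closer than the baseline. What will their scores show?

The two autoencoders should have similar correlations, both above the site-independent baseline. The new Potts model should score highest, close to 1, because it has the correct functional form and a million training sequences.

DeepSequence's energies do come from a bound, which overestimates each negative log-probability by an amount that reflects the error in its approximate posterior. Averaging 1,000 samples reduces sampling noise but leaves that gap. However, Pearson correlation ignores a constant offset, so what matters is how much the gap varies between sequences compared with the spread in energy.

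Diverse kinase-length sequences should differ in energy by tens of nats, while for a well-trained encoder on test sequences from the training distribution, the gap plausibly varies by a few. As a rough illustration, unrelated errors with a standard deviation of 3 nats against a spread of 30 lower the correlation by about 0.5%. That could decide a near tie between the autoencoders, but it is unlikely to separate them appreciably or erase their advantage over the baseline.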